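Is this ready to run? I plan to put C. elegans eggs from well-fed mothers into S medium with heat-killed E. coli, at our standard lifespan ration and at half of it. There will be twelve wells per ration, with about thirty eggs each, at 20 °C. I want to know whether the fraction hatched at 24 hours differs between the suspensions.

Best answer: Diluting a processed diet for young animals caught my eye. Processing can leave some essential barely sufficient, so that a modest cut stops growth. Heat-killed E. coli can behave this way, probably through nutrient damage, and half rations can divert larvae into the arrested dauer stage. Anyone needing adults should rear them on a proven ration or pilot the lower one.

To distort a result, though, the shortage has to act before the measurement. Embryos live on what their mother packed into the egg, and don't feed until they hatch. Your half-ration larvae might well arrest later, but each will already count as hatched.

Run it as written. Record the starting eggs in each well, count those unhatched at 24 hours, and compare the rations using wells as replicates.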